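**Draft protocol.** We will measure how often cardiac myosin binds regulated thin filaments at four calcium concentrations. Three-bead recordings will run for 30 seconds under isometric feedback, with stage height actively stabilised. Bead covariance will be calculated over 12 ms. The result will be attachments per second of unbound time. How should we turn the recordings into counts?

**Comments.** Drift in filament height is the usual concern with binding frequencies, but the stabilised stage takes care of it.

Counting, however, requires knowing whether two adjacent signals are separate occurrences. An indicator that drops out momentarily makes one occurrence into two, with a fictitious wait between them.

With feedback on, covariance can briefly climb all the way to its unbound level while myosin holds on. Your count would be inflated, and the tiny waits might be mistaken for rapid rebinding to an activated filament. Real rebinding must still be counted, so gap length alone cannot decide.

1. Fit two Gaussians to each recording's covariance, and find candidates that pass from the unbound mean to the bound mean and back.
2. Before any filtering, merge neighbours only when their gap is under 24 ms (two windows) and motor-bead force does not return to baseline within it.
3. Inspect events near zero force, where that test cannot help.
4. Remove events still shorter than 24 ms, then count, stating this cutoff.
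5. Report the fraction merged at each calcium concentration, with frequencies before and after merging.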